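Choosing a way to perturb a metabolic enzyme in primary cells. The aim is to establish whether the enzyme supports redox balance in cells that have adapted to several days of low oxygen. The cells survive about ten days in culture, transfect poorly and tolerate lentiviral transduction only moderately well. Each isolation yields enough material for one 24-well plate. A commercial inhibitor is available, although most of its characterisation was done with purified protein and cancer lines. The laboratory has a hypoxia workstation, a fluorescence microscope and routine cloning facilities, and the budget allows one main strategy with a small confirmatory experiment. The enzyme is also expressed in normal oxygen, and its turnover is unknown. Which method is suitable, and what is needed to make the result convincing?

Use the inhibitor, added after the cells have adapted. Acute treatment separates the enzyme's current role from its role in adaptation, whereas knockdown or knockout could take most of the culture's life to deplete the protein.

First find the lowest dose that changes the enzyme's product or substrate in your cells without harming them, trying roughly 0.3, 1, 3 and 10 times the published cellular IC50. Then adapt cells for three to four days and treat for two to four hours. Compare vehicle and inhibitor, with and without a mild peroxide challenge, since a defect may appear only under load. Triplicates at both oxygen levels fill 24 wells, split between two plates. Repeat with at least three isolations and test whether the inhibitor's effect differs with oxygen.

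Measure the NADPH/NADP+ or GSH/GSSG ratio, and photograph wells for cell counts. Equilibrate solutions overnight and lyse inside the workstation, because brief reoxygenation alters redox state. Avoid relying on DCF fluorescence.

Spend the confirmatory experiment on specificity. A structurally unrelated inhibitor is simplest, while rescue with a known resistant mutant is strongest. If neither exists, transduce two shRNAs and a control on day one, verify protein loss and image a redox readout in marker-positive cells. Make that the main strategy if the inhibitor engages its target only at toxic doses.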